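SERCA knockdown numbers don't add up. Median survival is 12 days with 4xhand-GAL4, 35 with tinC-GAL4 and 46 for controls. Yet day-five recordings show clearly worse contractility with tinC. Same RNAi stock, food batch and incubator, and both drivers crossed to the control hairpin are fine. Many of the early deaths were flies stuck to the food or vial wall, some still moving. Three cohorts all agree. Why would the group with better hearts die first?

Probably because damaged wings are trapping them. Unlike tinC, 4xhand is also active in the wing hearts, which pump hemolymph through the wings. Knockdown there may leave wings that catch on food and walls, a hazard your controls escape.

To check, inspect newly eclosed flies for cloudy, blistered, torn or misheld wings, and test flight. Then rerun with half of each genotype clipped, controls included. On eclosion day, cut both wings near the hinge under brief CO2, even if they look normal, since picking normal-winged flies could favor weak knockdown. Keep vials sideways with drier food, flip every two days, and score stuck flies separately. The gap to clipped controls better estimates the cardiac effect, and its shrinkage estimates the wing contribution.

If clipped flies still die well before tinC flies, knockdown in gut muscle or pericardial nephrocytes could be weakening them. Look for bloating and poor climbing, check expression with UAS-GFP, and try adult-only knockdown with GAL80ts and a nephrocyte driver such as Dot-GAL4. Meanwhile, base cardiac survival claims on tinC.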